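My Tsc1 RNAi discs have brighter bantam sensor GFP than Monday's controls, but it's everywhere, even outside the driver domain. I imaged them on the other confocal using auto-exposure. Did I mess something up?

Your discs are probably fine, but you can't compare those images with Monday's. A different confocal and auto-exposure can easily explain brighter GFP everywhere, since the lasers, detectors and gain all differ. Rescaling afterward won't reliably correct that.

You may still get an answer from the files you have. If the raw images aren't saturated, subtract background and divide the mean GFP inside the driver domain by that in a comparable region outside it. Do the same for the controls and compare the ratios as a first look. Use matching parts of the pouch and avoid the compartment boundaries, because the sensor has its own pattern. Remember that it reads backward, so more GFP means less bantam activity. Tsc1 knockdown may well brighten it inside the domain, but high TOR seems to lower bantam independently of Yorkie, so check ex-lacZ and fj-lacZ before reading that as less Yorkie activity.

The quickest real test is to put both slides on one confocal in a single session. Turn auto-exposure off, set the brightest sample just below saturation, and keep the objective, laser power, gain, pinhole, zoom and scan speed fixed. If the overall difference disappears, it was the imaging. If Monday's slide has faded or the samples were prepared differently, dissect both genotypes again and process them together.

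If the RNAi discs really are brighter throughout, check sensor copy number first, since a homozygous control stock and heterozygous cross progeny aren't comparable, nor the reverse. Also check that neither parent brought in another GFP transgene. Crossing the same driver and sensor stock to a control RNAi, such as luciferase, gives you a properly matched comparison. Next, check larval stage and crowding, and match both in the repeat. I'd only consider an effect of Tsc1 knockdown on the rest of the disc once those are excluded.

While you're at the scope, check that the driver domain is enlarged, with bigger cells and more widely spaced nuclei. That is a handy sign that the knockdown worked, and phospho-S6 staining can confirm it if you're unsure. Measure from single sections through the nuclei, since overgrown tissue can distort projections.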